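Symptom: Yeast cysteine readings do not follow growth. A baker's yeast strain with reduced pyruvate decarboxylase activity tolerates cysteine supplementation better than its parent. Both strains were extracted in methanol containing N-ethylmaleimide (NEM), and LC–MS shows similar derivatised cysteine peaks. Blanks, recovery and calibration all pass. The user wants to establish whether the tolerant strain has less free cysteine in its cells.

Reduced decarboxylase activity lets pyruvate accumulate, and pyruvate ties up cysteine reversibly. NEM liberates that share during extraction, potentially erasing the difference between strains.

Prepare new extracts with no NEM. Compare the stable cysteine–triose phosphate conjugates 1DC and 3GC, each divided by its labelled standard and adjusted for cell volume. Lower values with more of the pyruvate adduct 2MTDC suggest less free cysteine. Measure triose phosphates too, since this mutation may shift them and invalidate the comparison. Treat the readout as unproven in yeast until both conjugates rise with supplied cysteine.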